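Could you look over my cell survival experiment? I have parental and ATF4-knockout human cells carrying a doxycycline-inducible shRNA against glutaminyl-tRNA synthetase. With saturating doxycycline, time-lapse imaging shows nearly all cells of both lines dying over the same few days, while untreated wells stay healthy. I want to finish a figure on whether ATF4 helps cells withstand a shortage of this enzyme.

Calling ATF4 irrelevant now could be a false negative, because losing nearly all of an essential enzyme can kill cells whatever their defenses.

Dilute doxycycline serially until parental survival falls clearly but modestly. No established dose applies here, so test both lines at two such concentrations and confirm matching knockdown by qRT-PCR. At a fixed time, compare 1 − (surviving fraction with the shRNA / surviving fraction with an equally induced control hairpin). A consistently greater loss in the knockout indicates protection. If both lines still die together quickly, go lower.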